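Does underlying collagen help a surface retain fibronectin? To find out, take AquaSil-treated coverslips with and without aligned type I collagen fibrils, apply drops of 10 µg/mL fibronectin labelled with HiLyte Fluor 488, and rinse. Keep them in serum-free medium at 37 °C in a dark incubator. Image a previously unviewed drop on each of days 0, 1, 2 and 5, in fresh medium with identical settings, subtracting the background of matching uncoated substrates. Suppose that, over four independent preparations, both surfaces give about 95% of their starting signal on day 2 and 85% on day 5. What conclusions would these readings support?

If I imagine these readings leading me astray, the first thing I suspect is that fluorescence has stopped tracking protein. Background subtraction cannot reveal a dye slowly deteriorating at 37 °C. However, this kind of dye is fairly stable in the dark, each drop is viewed only once, and fresh medium keeps the imaging environment comparable. The whole decline is also only 15%. Any fading would mean that true retention is somewhat higher, and to conceal a collagen benefit it would have to be selectively faster on collagen by just the right amount. I find that unlikely.

I also wonder whether fibronectin on the collagen coverslips sits partly on exposed AquaSil between fibrils, making the two surfaces more alike than intended. That is plausible, and it would prevent me from claiming equal binding strength to collagen and to silanized glass. It does not undermine the practical comparison, though, because I am asking whether adding these fibrils improves the surface. With the plain surface already keeping 85%, there is little loss for collagen to prevent.

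I would conclude that adsorbed fibronectin is well retained on both surfaces, at about 95% after two days and about 85% after five, and that underlying collagen gives no detectable improvement under these conditions. Because each surface is normalized to its own starting signal, this does not tell me whether collagen changes the amount initially captured. I would also confine the claim to cell-free, serum-free medium, since competing proteins or pulling cells could change retention.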